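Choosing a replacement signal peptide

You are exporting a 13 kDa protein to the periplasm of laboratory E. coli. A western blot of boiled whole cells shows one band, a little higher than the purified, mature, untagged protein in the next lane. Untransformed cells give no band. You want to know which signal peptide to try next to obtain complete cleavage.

A band's position depends partly on what else is in the sample, and lysate can hold a fully cleaved small protein above its pure counterpart. Check this before recloning, since the effect is documented for only one protein. Add standard to untransformed-cell lysate before sample buffer, matching your sample's cell load and signal. Run pure standard, spiked lysate, your sample and unspiked lysate together. If your band matches the spiked one, its height gives no reason to change peptides. If it remains higher, investigate processing. Include the spiked lane on every new construct's first blot.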